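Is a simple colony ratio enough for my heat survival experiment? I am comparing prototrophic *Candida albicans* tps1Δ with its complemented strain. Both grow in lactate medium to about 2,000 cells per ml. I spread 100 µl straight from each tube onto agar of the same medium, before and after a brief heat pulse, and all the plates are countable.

Divide each culture's count after heating by its count before, then compare the strains across independent cultures. That is enough here.

The ratio can mislead when tps1Δ cells are diluted or washed in PBS on their way to the plate. They can die there, apparently from hypoosmotic shock, and heated cells need not die in the same proportion as unheated ones. Yours go directly from the culture onto matching agar, so there is no buffer step to cause that loss. Keep your protocol and report the ratios with their spread.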